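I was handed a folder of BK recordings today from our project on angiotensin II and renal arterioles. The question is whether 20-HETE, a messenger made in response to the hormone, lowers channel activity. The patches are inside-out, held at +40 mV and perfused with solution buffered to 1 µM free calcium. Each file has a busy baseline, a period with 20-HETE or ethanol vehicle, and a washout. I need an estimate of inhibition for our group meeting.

My first thought is whether anything could be pushing activity up while the lipid pushes it down. That happens when angiotensin II is applied to an intact cell, because released calcium stimulates BK channels and hides inhibition of an already quiet patch. For that experiment I would establish high calcium with ionomycin beforehand.

These patches are excised, though, and their cytosolic face sees buffered calcium throughout. Voltage is fixed, and I have plenty of openings. An ionophore would contribute nothing, so I can use the usual paired analysis.

I will choose steady stretches from each period and calculate NPo = Σ(j × t_j)/T, with t_j the time spent with j channels open and T the length of the stretch. For each patch, I will take 1 − NPo(20-HETE)/NPo(baseline), then compare those values with their ethanol counterparts. Recovery on washout would argue against rundown, although lipids can wash out slowly. My conclusion will concern 20-HETE in excised membrane, since these files do not test the hormone itself.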